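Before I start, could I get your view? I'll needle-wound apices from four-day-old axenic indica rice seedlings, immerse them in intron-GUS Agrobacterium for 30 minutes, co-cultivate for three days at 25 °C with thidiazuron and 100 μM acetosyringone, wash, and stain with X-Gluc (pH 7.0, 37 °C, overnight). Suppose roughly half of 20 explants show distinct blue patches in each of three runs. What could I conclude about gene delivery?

Blue product shows glucuronidase activity, so the interpretation depends on whose enzyme made it. Agrobacterium will persist on wounded tissue despite washing, but it cannot splice the plant intron and so should make no functional GUS. Axenic seedlings also make staining by other microbes unlikely.

The rice tissue's own glucuronidase is the other candidate. Such activity exists, but it works best at roughly pH 4 to 5 and is largely suppressed in stain buffered at pH 7.0. Overnight incubation could allow a faint, diffuse tint. To explain the proposed result, however, it would have to produce distinct patches in half the explants in every run, which is far beyond the background expected from young rice apices under these conditions. A few wounded, uninoculated apices stained alongside would document this and should remain essentially colourless.

The remaining risk is reading too much into an early stain. After three days, much of the expression comes from unintegrated T-DNA, and blue cells may lie in leaf bases or wound margins that will never contribute to the germ line.

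The result would support the conclusion that Agrobacterium reproducibly delivered T-DNA into rice cells, which transcribed, spliced and translated the reporter. It can be reported as transient GUS expression in about 50% of explants, or roughly 30 of 60, under these conditions. Stable integration and inheritance would be separate claims, requiring regenerated plants, molecular confirmation and progeny testing.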